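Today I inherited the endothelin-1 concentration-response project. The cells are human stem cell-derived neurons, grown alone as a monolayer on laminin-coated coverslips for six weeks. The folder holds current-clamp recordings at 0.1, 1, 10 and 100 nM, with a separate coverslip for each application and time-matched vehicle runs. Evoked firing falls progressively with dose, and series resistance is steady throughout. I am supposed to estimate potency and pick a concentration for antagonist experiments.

Is there any reason to distrust the nanomolar points? There would be in an acute brain slice. That tissue keeps its contractile vessels, and endothelin-1 from about 1 nM upward can constrict them, disturb the recording and make spikes disappear. There I would have to stay near 200 pM.

These neurons grow alone on coverslips, however. There are no vessels to constrict, so that ceiling does not apply and I can use the whole concentration range.

I will do the ordinary analysis. After the routine checks on resting potential and recording quality, I will express each cell's spike count at a fixed current as a fraction of its baseline and compare it with vehicle. Then I will plot the response against log concentration and fit a sigmoid. Four concentrations give only a rough half-maximal value, so I will add more if the slope or plateau is poorly defined. For the antagonist work, I will take a near-maximal dose, even if that is 10 or 100 nM, and include each blocker alone.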